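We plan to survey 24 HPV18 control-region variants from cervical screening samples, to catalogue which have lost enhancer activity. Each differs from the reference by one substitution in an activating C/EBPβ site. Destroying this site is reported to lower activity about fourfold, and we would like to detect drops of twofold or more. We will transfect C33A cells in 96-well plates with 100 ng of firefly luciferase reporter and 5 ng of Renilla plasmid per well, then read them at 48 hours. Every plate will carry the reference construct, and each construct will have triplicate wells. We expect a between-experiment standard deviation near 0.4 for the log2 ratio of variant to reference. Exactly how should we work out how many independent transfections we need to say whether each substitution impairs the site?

A standard power calculation needs the right unit. Triplicate wells share a transfection, so they should be averaged into one log2 variant-to-reference ratio per experiment, after Renilla normalisation. The stated deviation already describes that ratio, so reference noise needs no second allowance.

The target effect is one log2 unit. Allowing for 24 comparisons gives a two-sided threshold of 0.05/24 ≈ 0.0021, or z = 3.08. For 90% power, with a small-sample correction for the t test, n ≈ [(3.08 + 1.28) × 0.4/1]² + 3.08²/2 = 3.0 + 4.7 = 7.7, which rounds up to eight.

That assumes the site actually contributes to the signal in these cells. The fourfold figure is not stated to come from C33A under these conditions, and C/EBPβ activity varies between lines. Findings on how much such sites contribute in C33A differ from lab to lab. If little active factor is available, even a ruined site could match the reference, and more replicates would only make a misleading negative more precise. Neither Renilla nor the reference alone would reveal this. A site-destroyed construct would.

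A nonsignificant result also does not establish an intact site. Excluding a twofold drop requires a confidence interval lying wholly above −1.

The plan is therefore to compare a site-destroyed construct with the reference in about three pilot transfections before fixing the number. If it falls roughly fourfold and the deviation is near 0.4, run eight independent transfections on separate days, keeping that control on every plate. Call a variant impaired when its multiplicity-adjusted interval lies below zero. If the control falls less than twofold, change to cells in which the site matters before surveying. As a precaution, use at least two plasmid preparations per construct, since preparation quality could mimic a substitution effect.

Eight should very likely suffice if the pilot passes, but whether it will pass in C33A remains uncertain.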